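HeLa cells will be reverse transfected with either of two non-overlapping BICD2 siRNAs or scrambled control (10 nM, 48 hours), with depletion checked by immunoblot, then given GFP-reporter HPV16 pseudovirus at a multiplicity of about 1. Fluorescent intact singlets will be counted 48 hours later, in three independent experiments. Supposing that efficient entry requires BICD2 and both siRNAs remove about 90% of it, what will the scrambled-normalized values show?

The reporter is expressed only after the pseudovirus delivers its plasmid to the nucleus, so a block in BICD2-dependent trafficking should reduce the fraction of green cells. The question is whether anything else in the procedure could imitate or conceal that reduction.

Each siRNA can also repress unintended transcripts through its seed sequence, which a scrambled control does not reproduce. However, two non-overlapping siRNAs have different seeds, and 10 nM is a moderate dose. Both would have to independently hit something that substantially affects infection to imitate the result, or to cancel it. That is unlikely, although off-target effects could make the two values differ somewhat.

The transfection reagent can perturb endosomes and slow growth, which matters because HPV16 needs mitosis to reach the nucleus. The scrambled cells receive the same reagent, and virus is added two days later, so this effect should largely normalize out. BICD2 depletion could itself affect division, but it would take a marked slowdown to stop most HeLa cells from dividing during a 48-hour infection, and that would be evident as much lower cell yields. Gating on intact singlets also keeps dead cells from being scored as uninfected.

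The virus dose compresses the effect slightly. If the multiplicity means one infectious unit per cell, roughly 63% of control cells should turn green. A fivefold reduction in successful entry would then give about 18% green cells, or 0.29 after normalization. The assay therefore remains well able to show a loss.

Both BICD2 siRNAs should give values clearly below the scrambled value of 1, and broadly similar to each other. A rough expectation is 0.2 to 0.5, although the exact size depends on how well the remaining protein supports entry, so 90% depletion need not mean 90% inhibition. That concordant decrease would support a requirement for BICD2 in efficient infection.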